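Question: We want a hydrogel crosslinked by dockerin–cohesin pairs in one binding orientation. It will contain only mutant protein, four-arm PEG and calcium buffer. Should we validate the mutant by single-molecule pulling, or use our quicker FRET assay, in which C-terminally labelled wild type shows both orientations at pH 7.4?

Best answer: The quicker route tests a molecule with an appendage that the product lacks, and appendages can disturb one interaction while others look healthy. Tagging the tail of the yeast protein Shs1 somehow suppresses its acetylation, a chemical modification, in largely normal cells. Your missing signal would be a FRET peak, and you could end up attributing a mixed gel's mechanics to one orientation.

Use pulling. A terminal dye can weaken one orientation enough for a mild mutation to erase its peak, although wild type shows both. That orientation could still dominate your gel. Pull on the mutant with and without dye, using site-specific tethers and a marker domain on each partner, and rely on the unlabelled fractions. Vary the contact time too, since brief encounters may not represent an aged gel.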